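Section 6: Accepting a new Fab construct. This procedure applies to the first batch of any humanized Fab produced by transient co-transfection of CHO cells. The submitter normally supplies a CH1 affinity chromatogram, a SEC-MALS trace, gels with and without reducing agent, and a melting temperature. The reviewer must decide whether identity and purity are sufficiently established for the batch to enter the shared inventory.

The chains are expressed separately, yet purification selects only for CH1, so nothing requires the product to contain light chain. Although BiP normally holds back unpaired heavy chains, certain sequences are efficiently secreted as Fd (VH-CH1) homodimers. These are disulfide-linked, weigh around 50 kDa, reduce to 25 kDa and melt in the Fab range. The usual submission therefore demonstrates only a stable dimer containing CH1.

1. Log the batch as "Fab, Fd homodimer or a mixture" until pairing is known. In a susceptible construct, dimer can be a substantial share and inflate the apparent active concentration.

2. Require non-reduced intact LC-MS, the most important check. Predict the Fd–light, Fd–Fd and light–light masses, removing 2 Da per disulfide and accounting for modifications, and inspect each position. Antigen binding or detection of both reduced chains is insufficient, because mixtures pass both tests.

3. Carry a heavy-chain-only transfection through the same purification. A good yield of clean dimer flags the sequence and furnishes a reference. It does not show how much forms when light chain competes.

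4. Resolve the batch's reduced chains and determine the calibrated molar ratio R of Fd to light chain. Report (R−1)/(R+1) as the dimer fraction only when Fab and Fd dimer are the sole species, because other sources of either chain distort the balance.

5. Remake affected batches with more light-chain plasmid, so that Fd finds its intended partner more often. A fivefold excess can suffice but is not guaranteed. Light-chain affinity capture is a logical, though untested, alternative. Interface mutations in heavy-chain CDR2 or CDR3 can also suppress self-pairing.

6. Verify intact mass and binding again after any adjustment, since the fix may be incomplete or alter activity.

Apply this to every new sequence. Prevalence is unknown, and germline pairing and CDR3 features are not dependable predictors. Fab cleaved from verified pure IgG should be unaffected.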